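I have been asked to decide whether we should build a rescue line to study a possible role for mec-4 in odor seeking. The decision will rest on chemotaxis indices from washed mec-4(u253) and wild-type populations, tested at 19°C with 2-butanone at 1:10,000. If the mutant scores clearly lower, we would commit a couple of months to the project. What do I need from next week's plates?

I need a strain difference that I can interpret, so the start of the assay deserves most of my attention. Washing makes this mutant clump for around 15 minutes. With odor added right away, the wild type could be traveling while the mutant is still piled at the center. If the gradient weakens during that time, I might mistake a late departure for poor odor seeking. It is also possible that the mutant would catch up and lose nothing.

I will let both strains spread out first. That is a workable way to run the assay, though I can't call it a demonstrated improvement.

1. I will put washed worms in the middle of unseeded 9 cm plates and take off the spare liquid, with no odorant or azide present yet.
2. I will give both strains 15 minutes, then look to see that the clumps have broken up. If some linger, I will first try giving both more time.
3. I will spot 1 µL of butanone diluted in ethanol on one side, with 1 µL of plain ethanol across from it.
4. Five minutes on, I will add 1 µL of 1 M sodium azide to each spot.
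5. The plates need an equal period of more than two hours, so I will use two and a half. Then I will count paralyzed worms in a single stereomicroscope field centered on each spot.
6. I will compute (odor − control) / (odor + control).

I also want the fraction trapped and some solvent-only plates. Two months of work shouldn't rest on a handful of worms or a lopsided bench.

Do I need to run both schedules? I would only if I meant to claim that clumping biases scores, or to reinterpret older data. Then I would split each washed batch between the two starts, time azide and counting identically from odor addition, and compare the strain gap, variability and fraction trapped. My job requires neither claim.

I will use the delayed start throughout and recommend the rescue line only if a reproducible deficit appears with plenty of worms trapped.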